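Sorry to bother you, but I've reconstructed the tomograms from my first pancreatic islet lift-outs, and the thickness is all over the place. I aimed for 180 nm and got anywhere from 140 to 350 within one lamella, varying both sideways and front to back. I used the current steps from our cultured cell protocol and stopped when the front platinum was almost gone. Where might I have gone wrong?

Most likely you polished for too long, because vanishing platinum tells you that protection is running out, but says little about thickness. Once it fails in places, the tissue behind thins quickly while the rest stays thick. Your current steps are probably a smaller issue.

Plot the thicknesses on a TEM overview, measuring perpendicular to the lamella surfaces, and compare them with these patterns. You may well have more than one.

1. Thin lanes behind missing platinum mean the coat failed. Lift-outs often need more milling than cells, so give the smoothed leading face its own GIS coat after attachment, starting at about 1.5 times your usual duration. If gaps persist, also coat the section's top for about 20 seconds before smoothing, since milling through a bare top can groove the face and make it coat unevenly. This doesn't help in every lab, so check it against an uncapped section.

2. A thin front and thick back mean beam taper. Use about 1° of overtilt during intermediate thinning and 0.5° for polishing, in opposite directions for the two faces so that each cut removes more at the back. Keeping the lamella to 10 to 15 µm front to back also helps.

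3. Broad sideways variation suggests bowing, especially if the edge looked curved in the ion image. Narrow the final window to 8 to 10 µm, leave thick shoulders, and add a stress relief notch if both sides are attached.

4. Narrow streaks starting within the tissue are curtains from features such as dense insulin granules. A light final polish reduces them, though some will remain.

For the next attempt, I'd use 1 nA down to 3 µm, 300 pA to 1.2 µm, 100 pA to 500 nm, and 30 to 50 pA to finish. Judge the endpoint from occasional SEM images at about 3 kV, looking for even transparency while the platinum is still continuous. If the coat starts breaking up first, stop and accept a thicker lamella. A range of 180 to 250 nm would be a good result.

Do keep this dataset, too. Regions below about 250 nm may suit averaging, and the thicker ones are still useful for segmentation.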